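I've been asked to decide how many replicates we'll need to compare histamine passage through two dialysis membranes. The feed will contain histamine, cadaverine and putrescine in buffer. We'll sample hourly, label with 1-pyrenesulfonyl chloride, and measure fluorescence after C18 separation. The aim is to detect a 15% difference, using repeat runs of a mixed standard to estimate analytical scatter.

That estimate rests on knowing what a reactive step makes from each compound. When conditions reach a second susceptible part of a molecule, related forms appear at the expense of the expected one. I remember that heated fluorine-18 labelling can turn amino acid esters partly into their mirror images, even with a neutral eluent, probably because base washes off the fluoride cartridge.

For me, the susceptible part is histamine's imidazole, probably through tautomerism. If I follow one product and its share wanders, I'll budget replicates for avoidable noise. If the share differs between standards and samples, no replication will remove the bias.

So peak assignment comes first. Histamine, fully labelled, can produce three excimer-emitting peaks, far apart but of one doubly labelled mass, while my linear amines produce one each. I'll run it alone against a reagent blank, search the full gradient, and resolve the peak just after cadaverine to at least 1.5. Then I'll sum its areas throughout, allow for roughly 4% injection scatter, and calculate replicates from those sums in independent pilot dialyses.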